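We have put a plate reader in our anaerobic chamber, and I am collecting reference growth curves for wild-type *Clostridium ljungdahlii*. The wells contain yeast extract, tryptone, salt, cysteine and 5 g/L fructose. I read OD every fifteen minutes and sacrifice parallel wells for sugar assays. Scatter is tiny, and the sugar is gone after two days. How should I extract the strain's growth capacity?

A quick logistic fit would label the broth's iron supply as the strain's capacity. This recipe is iron-poor for *C. ljungdahlii*, and every well shares the shortage, so tight curves and complete sugar use offer no reassurance.

Calculate fructose loss per hour between samples. A long, constant stretch calls for a nutrient test before any explanation involving acid. Fill neighbouring wells with and without an extra 20 µM iron(II), using the same inoculum. Expect substantially denser cultures in about half the time, although that estimate comes from flasks and needs checking in plates. Fit the supplemented curves once that constant stretch has vanished.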